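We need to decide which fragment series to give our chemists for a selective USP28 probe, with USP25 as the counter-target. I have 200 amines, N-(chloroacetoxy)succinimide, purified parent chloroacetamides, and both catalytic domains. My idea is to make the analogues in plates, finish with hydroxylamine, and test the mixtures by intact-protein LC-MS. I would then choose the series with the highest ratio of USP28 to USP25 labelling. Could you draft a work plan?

First establish whether each enzyme remains measurable with hydroxylamine present. It can destroy the MS signal of one protein while sparing a close homologue, and a ratio built on a vanishing spectrum could misdirect your chemists. How often this happens is unknown, so test both.

1. Incubate each enzyme with DMSO, hydroxylamine at your intended concentration, and quenched and unquenched amine-free reactions, using the conditions in step 5. Compare absolute intensity, mass and adducts.
2. Keep the quench only where the signal holds. Otherwise omit it, provided the unquenched blank leaves most protein unmodified. Each chloroacetylation adds about 76 Da. If neither option works, use less ester or purify the products.
3. Combine 20 µL of each 10 mM amine in DMSO with 20 µL of DMSO containing two equivalents of ester and three of diisopropylethylamine. Include DMSO-only and reagent-only wells. Check conversion by LC-MS after one hour.
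4. For a tolerant enzyme, quench a separate portion just before use, at the tested concentration. Give a sensitive enzyme the untouched mixture.
5. Dilute the nominally 5 mM products to 50 µM with 0.5–1 µM enzyme in 25 mM HEPES pH 7.5 and 50 mM NaCl. Measure after 24 hours at 4 °C.
6. Read the background from the reagent-only wells. Unquenched samples contain at most 50 µM × (2 − fractional conversion) of ester.
7. Remove anything that labels repeatedly. Advance compounds whose expected single adduct exceeds that of the purified parent at 50 µM, ranking within each enzyme and quench condition.
8. Purify the leaders and retest them on both enzymes under identical conditions.

Calculate your ratios from step 8, because comparing a quenched screen with an unquenched one cannot establish selectivity. Before committing to a series, run competitive profiling in lysate, since extra labelling may reflect only reactivity or lipophilicity.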